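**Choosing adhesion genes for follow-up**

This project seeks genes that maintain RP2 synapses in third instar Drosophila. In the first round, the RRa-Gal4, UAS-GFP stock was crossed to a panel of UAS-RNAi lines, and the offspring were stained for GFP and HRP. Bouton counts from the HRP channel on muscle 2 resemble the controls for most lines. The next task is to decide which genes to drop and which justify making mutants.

The usual practice is to drop every gene with normal counts, but these crosses may barely have targeted RP2. Their offspring carry one driver-GFP chromosome, which at third instar generally labels only aCC, on muscle 1. Two copies add RP2, on muscles 2, 9 and 10. Below, D is that third chromosome and U is the RNAi transgene.

1. **Reopen the GFP channel.** If muscle 1 has green terminals while muscles 2, 9 and 10 have only HRP, mark the gene as untested in RP2. Weak or earlier knockdown remains possible, but cannot support a negative verdict.
2. **Compare D/+ and D/D under your rearing conditions.** The dosage effect rests on qualitative images of one stock, and other labs' results are mixed. Warmer rearing and antibody amplification also need testing before use as substitutes.
3. **Supply D from both parents.** This is the essential change. For U on chromosome II, build U/U; D/D with double balancers and cross it to D/D, so that all offspring are U/+; D/D.
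4. **Recombine third chromosome hairpins onto D.** Use females, because males lack meiotic recombination. Confirm driver, reporter and hairpin, then cross to D/D.
5. **Use Tubby or fluorescent balancers.** Genotypes must be recognizable in larvae. In an unmarked backcross with U unlinked, only a quarter have both U and two copies of D.
6. **Make controls D/D as well.** This matches Gal4 and GFP levels. Muscles 9 and 10 now receive a targeted input and cannot serve as untargeted controls.
7. **Stain a pilot of each final genotype.** Locate RP2 posterior to aCC in the nerve cord, record the fraction of hemisegments labeled on each muscle, and verify knockdown in each neuron, because GFP does not prove depletion.
8. **Recount, then rank the genes.** Include only boutons traceable to RP2, since other inputs to muscle 2 can dilute a real effect.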